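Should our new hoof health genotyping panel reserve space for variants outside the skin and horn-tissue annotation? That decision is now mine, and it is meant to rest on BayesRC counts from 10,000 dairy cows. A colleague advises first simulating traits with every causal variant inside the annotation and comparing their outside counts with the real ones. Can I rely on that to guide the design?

Yes, for one specific purpose: it shows how many outside effects our analysis produces when there are none to find. I need that number, since in cattle simulations it runs from a couple of hundred to a few thousand. The raw count alone could have me buying probes for nothing. What the comparison cannot do is certify that the annotation is complete, because a trait with some real outside effects might give similar counts.

I'll build several traits from our 10,000 cows' genotypes at the hoof trait's heritability, with a realistic spread of effect numbers and sizes, all within the annotation. Each gets the same BayesRC settings as the real data, and I'll compare mean counts by class and component. Then I'll shift growing shares of the causal variants outside and record every scenario that fits.

If our real outside count stands well above the all-inside runs, I'll reserve space for that possible signal. If it sits among them, I'll leave counts out of the decision and choose between candidate panels by prediction accuracy in independent cows.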